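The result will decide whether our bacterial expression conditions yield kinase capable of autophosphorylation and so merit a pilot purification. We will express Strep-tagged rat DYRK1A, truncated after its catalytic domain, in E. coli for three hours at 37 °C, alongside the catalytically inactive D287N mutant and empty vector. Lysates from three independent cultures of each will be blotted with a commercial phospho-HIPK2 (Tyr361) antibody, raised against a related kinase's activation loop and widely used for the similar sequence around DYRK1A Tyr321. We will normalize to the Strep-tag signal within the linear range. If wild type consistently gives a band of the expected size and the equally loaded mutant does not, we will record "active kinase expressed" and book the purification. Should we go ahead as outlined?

An antibody raised against HIPK2 clearly recognizes more than one protein, so the first question is whether it could give you a band without autophosphorylation. It might bind a bacterial protein, but that would also appear in the empty vector lane. It might bind the unphosphorylated activation loop when the protein is abundant, but D287N carries the same loop and is equally loaded. Neither would produce a band confined to wild type.

The host also has tyrosine kinases of its own, Wzc and Etk. These mainly serve polysaccharide export, and if they did modify Tyr321, they should modify the mutant too. DYRK1A needs no upstream activator, because it phosphorylates this tyrosine itself during or shortly after translation, including in bacteria. Your truncation retains the catalytic domain and the region ahead of it, so that ability should be preserved.

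Growth at 37 °C speeds expression but can also encourage aggregation, and a lysate blot may include insoluble protein. However, the kinase has to fold into a working conformation to phosphorylate itself, so protein that never folded would not give a false positive. Some could aggregate afterward and reduce your yield, but soluble recovery is exactly what a pilot purification measures. Likewise, phosphotyrosine records past activity without measuring turnover of an external substrate, which is sufficient when your question is whether autophosphorylation occurs.

Finally, Strep-tag detection can pick up the biotinylated carrier protein of E. coli if you use a Strep-Tactin reagent. That protein runs near 22 kDa, well below your construct, so it would not distort normalization. Working within the linear range also ensures that a blank mutant lane cannot be explained by lower expression, and three independent cultures are enough for a consistent presence or absence result.

Go ahead as outlined. I am confident that a reproducible band in wild type, absent from the equally loaded mutant, would show that your conditions yield kinase capable of autophosphorylation and would justify booking the purification.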